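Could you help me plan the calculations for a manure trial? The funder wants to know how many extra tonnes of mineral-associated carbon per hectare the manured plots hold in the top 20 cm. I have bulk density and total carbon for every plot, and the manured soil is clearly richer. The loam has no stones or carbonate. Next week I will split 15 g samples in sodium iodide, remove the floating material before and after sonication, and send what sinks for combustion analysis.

Your answer depends most on keeping the sunken material unwashed. Rinsing sodium-loaded soil releases organic matter, and three rinses may discard around a tenth of the soil's carbon. Richer soils tend to lose more, so even identical rinsing could shrink your manure effect. Evidence for that trend is limited, but washed and unwashed duplicates from each treatment would test it.

1. Confirm that the iodide powder is free of C and N, and agree halogen trapping with the analyst.
2. Draw off the final liquid and dry each pellet, with any transfer water, to constant mass at about 50 °C.
3. Record its mass with the salt, grind it all and keep it in a desiccator.
4. Multiply measured C (g/kg) by that mass and divide by starting dry soil mass. Salt dilution cancels, leaving g C/kg soil.
5. Check that all pools together reach about 90% of bulk carbon or more.
6. Calculate stock (t/ha) = pool C × bulk density (g/cm³) × depth (cm) × 0.1.

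Then compare treatments, using equivalent soil masses if bulk densities differ.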